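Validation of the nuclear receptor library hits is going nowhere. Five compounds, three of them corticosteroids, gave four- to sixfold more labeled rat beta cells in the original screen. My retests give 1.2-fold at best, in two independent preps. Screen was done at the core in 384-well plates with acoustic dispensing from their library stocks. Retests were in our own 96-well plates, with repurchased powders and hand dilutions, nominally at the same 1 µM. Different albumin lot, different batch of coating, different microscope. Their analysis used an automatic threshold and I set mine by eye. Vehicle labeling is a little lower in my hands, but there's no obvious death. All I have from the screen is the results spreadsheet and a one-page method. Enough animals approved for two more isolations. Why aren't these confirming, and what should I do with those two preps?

Three corticosteroid hits suggest real biology, so my best bet is a culture difference. Check the day of first dosing, since purified adult rat beta cells without serum can lose their glucocorticoid response by day 6 while looking healthy. That may not explain the other two hits. Also suspect albumin, which can bind steroids and carry contaminants. Next come scoring differences, then library stocks differing from your powders.

Before using animals, request the core's raw images, full protocol with seeding and dosing dates, stocks, albumin and coating. Score both image sets identically, checking labeled cells are beta cells, and look for plate position effects. If their effect vanishes, the hits were probably artifacts.

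Otherwise, run prep one at the core, crossing their stocks and your powders with their culture conditions and yours. Dose on day 1, and if you started after day 3 before, add that start with equal exposure and labeling and its own vehicle. Use two steroids at 0.1 and 1 µM, with vehicle and 10 µM harmine. Use prep two to confirm whatever works with dose responses in your lab. If only library stocks work, get LC-MS. If only harmine works despite early dosing, drop those hits.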